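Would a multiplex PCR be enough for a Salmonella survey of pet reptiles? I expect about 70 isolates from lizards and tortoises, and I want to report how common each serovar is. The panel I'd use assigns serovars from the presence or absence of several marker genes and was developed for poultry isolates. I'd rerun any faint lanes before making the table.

Best answer: Use it as a screen, and check its calls independently. A marker pattern identifies a serotype only while those genes track the antigens. In Listeria monocytogenes this is known to fail. Serotype 4b strains of sequence type 782 and some 1/2a strains give a perfectly ordinary 1/2b profile, and repeated or in silico PCR gives the same wrong answer. Even there, the share misread isn't established. That doesn't show your Salmonella panel fails, but it is something to check for, and rerunning faint lanes won't reveal it.

Record pattern and serovar separately. Take single-colony cultures representing each pattern and host, and serotype them with O and H antisera beside known controls, repeating if the controls fail. Alternatively, cluster their genomes with serotyped references by core-genome multilocus sequence typing.

If any call is contradicted, use the independent result and confirm the other isolates sharing that pattern. Agreement supports only the isolates tested, since a sample can miss uncommon clones. In that case, keep the PCR and report the rest as "PCR profile, serovar unconfirmed."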